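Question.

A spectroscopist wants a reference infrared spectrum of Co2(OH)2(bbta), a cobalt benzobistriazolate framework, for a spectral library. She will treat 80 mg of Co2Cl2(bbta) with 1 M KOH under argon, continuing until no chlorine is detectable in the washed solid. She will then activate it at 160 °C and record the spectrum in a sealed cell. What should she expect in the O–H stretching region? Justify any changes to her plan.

Model answer. Incomplete exchange is the obvious concern, but her chlorine endpoint excludes it.

What remains is that the reaction is being forced as hard as convenient and judged only by the disappearance of starting material. Useful yield often falls under such conditions, because destructive processes speed up too. In bacterial mating, for example, too many DNA donors can kill recipients through repeated contact, leaving fewer modified cells.

Here the excess is in hydroxide concentration, and the casualty is the framework. KOH can give significant Co(OH)2, probably by taking cobalt from the linker, which argon would not prevent. She should expect the framework's band, but possibly also an extra band or shoulder from the impurity. That could enter the library as a second kind of framework hydroxyl. The outcome is uncertain, since laboratories have had mixed results.

She should replace the KOH with abundant weak base, using three successive 80 mL portions of 1 M aqueous ammonia, each for about a day at room temperature. This supplies hydroxide steadily at roughly 4 mM, while the fresh portions remove chloride. Three days in water, changed daily, and a methanol rinse should precede activation. Before depositing the spectrum, she should check that diffraction reveals no Co(OH)2, that the elemental analysis fits, and that there is a single O–H stretch near 3648 cm⁻¹.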